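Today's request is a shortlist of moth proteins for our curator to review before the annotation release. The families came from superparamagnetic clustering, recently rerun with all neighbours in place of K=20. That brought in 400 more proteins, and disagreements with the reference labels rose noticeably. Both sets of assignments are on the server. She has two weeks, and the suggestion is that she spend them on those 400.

That could send her to the wrong proteins. Established families gained edges too, and they may hold most of the new mistakes while the 400 are largely fine. This pattern has limited evidence behind it, so I'll check ours: error change = change among shared proteins + errors among gained − former errors among lost. If the shared term dominates, I'll rebuild at K=2, 6, 20, 64 and all neighbours, freezing each round's clusters and passing on only one central member apiece with the unassigned proteins. Her shortlist should come from the disagreements that remain.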